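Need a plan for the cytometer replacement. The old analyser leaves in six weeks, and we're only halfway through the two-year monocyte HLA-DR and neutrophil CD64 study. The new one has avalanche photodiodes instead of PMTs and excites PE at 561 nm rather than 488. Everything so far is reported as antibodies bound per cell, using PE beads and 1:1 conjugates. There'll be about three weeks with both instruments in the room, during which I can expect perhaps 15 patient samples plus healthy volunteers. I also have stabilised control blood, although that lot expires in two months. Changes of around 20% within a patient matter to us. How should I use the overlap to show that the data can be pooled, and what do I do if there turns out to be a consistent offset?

Run the same stained samples on both instruments, each with its own PE bead calibration, and set your acceptance limits beforehand. Pooling should be achievable, because calibration cancels most of the difference in excitation and detector response.

Before the overlap if possible, optimise the new gains, check linearity, and confirm that the dimmest neutrophils and brightest monocytes are on scale. Build fresh compensation, then lock the settings with daily bead targets. Keep antibody and bead lots unchanged, and include a PE FMO, since autofluorescence differs at 561 nm and matters most for low CD64.

Aim for 30 to 40 pairs across at least ten days, using all 15 patients plus volunteers. Stain once, split, and acquire within about 30 minutes of each other, alternating which instrument goes first. Run around ten in duplicate to estimate repeatability. Patients supply the crucial low HLA-DR and high CD64 values, but you can fill gaps with subsaturating stains or, for CD64, overnight interferon gamma stimulation, analysed as supporting data. Run the control blood daily on both, and order the next lot now so it overlaps with the old instrument too.

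For each marker, use Bland-Altman analysis on log values, with Deming regression to check for level-dependent bias. Given your 20% threshold, I would pool directly if the 95% confidence interval for mean bias lies within ±5% and the limits of agreement within about ±15%.

If there is a consistent offset, first check background, compensation and the bead fit. If it persists as a constant percentage, divide new results by the geometric mean ratio of new to old. Use the regression equation if it varies with level. Derive corrections from fresh blood, since stabilised cells can behave differently, and test them on held-out pairs.

Keep the uncorrected values, record the instrument for every sample, and run a sensitivity analysis excluding within-patient comparisons that span the switch. If agreement remains poor, analyse the periods separately and combine the effect estimates.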